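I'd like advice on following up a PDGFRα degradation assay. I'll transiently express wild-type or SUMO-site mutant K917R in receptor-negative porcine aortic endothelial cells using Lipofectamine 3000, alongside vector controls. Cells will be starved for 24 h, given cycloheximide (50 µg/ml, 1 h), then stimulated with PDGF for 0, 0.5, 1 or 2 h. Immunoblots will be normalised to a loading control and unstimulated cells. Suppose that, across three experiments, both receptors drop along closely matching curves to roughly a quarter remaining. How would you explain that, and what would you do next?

One possible concern is that transient transfection reaches too few cells to reveal a difference. However, untransfected cells contain no receptor, so they contribute nothing to its band. Low efficiency weakens the signal without changing the fraction remaining, provided the bands are quantifiable.

Overexpression could also saturate the degradation machinery and make both receptors look alike. That would tend to produce slow, incomplete loss, whereas about three quarters disappears within two hours. Saturation is therefore unlikely to conceal a large effect.

Finally, cycloheximide reveals basal turnover as well as ligand-driven loss. Basal turnover is unlikely to explain so steep a fall, although a matched time course without PDGF would measure its share.

The best explanation is that K917 is not required for normal ligand-induced degradation in these cells. The next step is a denaturing immunoprecipitation to check whether K917R actually reduces SUMOylation. If it does, that modification is largely dispensable for degradation, and attention should turn to receptor phosphorylation, downstream signalling through PLCγ, STAT3, Akt and ERK, and proliferation, at matched surface expression. If SUMOylation persists, other lysines may be used, and the SUMO-activating enzyme inhibitor TAK-981 would test the broader question.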